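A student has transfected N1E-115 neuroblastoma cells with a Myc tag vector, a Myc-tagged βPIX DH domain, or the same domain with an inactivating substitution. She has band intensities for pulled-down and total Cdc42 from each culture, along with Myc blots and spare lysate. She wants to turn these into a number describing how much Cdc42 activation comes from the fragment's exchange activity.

Both fragments carry a binding site for an inhibitor, because the DH domain is where active non-muscle myosin II binds Dbl-family GEFs. Listing the fragment's partners is thus the first step. Competition for a substrate or activator would reduce the signal, whereas competition for myosin would increase it by freeing cellular GEFs.

Let R be pulled-down Cdc42 divided by total Cdc42. As rough bookkeeping, call basal activity B, the contribution of displaced GEFs D, and the fragment's own catalysis C. At equal expression and similar myosin binding, the cultures give:

R(tag) = B

R(dead) = B + D

R(wild type) = B + D + C

Subtracting dead from wild type estimates C but erases D, which may be most of the response. Crediting the whole wild-type increase to catalysis makes the opposite mistake. She should therefore report both R(dead)/R(tag) and R(wild type)/R(tag). Similar values above one suggest a mainly noncatalytic effect.

The remaining steps follow from the model. If D reflects displacement, endogenous βPIX should carry less myosin IIB per unit immunoprecipitated. The antibody must bind outside the DH domain to avoid collecting the fragment. Independent release should also raise R, which she can test with 50 µM blebbistatin for 30–60 minutes. Since freed GEFs differ in specificity, she should measure Rac1 too.

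B must be the same throughout, so growth factor exposure and harvest times must match. Nerve growth factor alone transiently opens the complex in roughly ten minutes.

Finally, the model assumes that release precedes activation, yet active Cdc42 also dissociates the complex. She should test whether displacement continues under dominant negative PAK1 and whether depleting GEFs, perhaps several together, shrinks D.

Support for this model is limited and varies among labs. D may be negligible where myosin holds little GEF, so she must measure it.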